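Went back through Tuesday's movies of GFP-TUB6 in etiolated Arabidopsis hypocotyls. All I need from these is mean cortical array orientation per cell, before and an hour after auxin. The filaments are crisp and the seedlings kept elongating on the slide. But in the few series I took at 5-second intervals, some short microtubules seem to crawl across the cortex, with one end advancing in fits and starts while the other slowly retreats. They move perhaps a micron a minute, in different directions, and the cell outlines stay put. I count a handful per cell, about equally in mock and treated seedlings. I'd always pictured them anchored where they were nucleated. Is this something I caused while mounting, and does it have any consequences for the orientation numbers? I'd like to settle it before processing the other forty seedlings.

What you're describing is normal treadmilling, and it's no reason to change your mounting or analysis. Plant cortical microtubules are often cut free from their nucleation sites by katanin. The plus end then alternates between growth and shrinkage, gaining overall, while the minus end slowly loses subunits. The polymer stays attached to the cortex but appears to crawl, and a micron a minute is about right.

Drift would move everything together, including the cell outlines, and mounting damage tends to fragment the arrays and stall growth. Your crisp filaments and elongating seedlings argue against damage.

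Treadmilling microtubules move along their own axes, so each frame still records their true angles. They're a real part of the array, and a handful per cell, equally common in both treatments, won't bias your comparison. Leave them in and process the other forty.

FibrilTool in Fiji works well on a shallow projection of the outer cell face, with the region drawn to exclude the bright side walls. Measure angles relative to each cell's long axis, and either fold them into 0 to 90 degrees or use axial circular statistics, so that 1 and 179 don't average to 90. Keep the anisotropy score too, since mean orientation says little about a disordered array.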